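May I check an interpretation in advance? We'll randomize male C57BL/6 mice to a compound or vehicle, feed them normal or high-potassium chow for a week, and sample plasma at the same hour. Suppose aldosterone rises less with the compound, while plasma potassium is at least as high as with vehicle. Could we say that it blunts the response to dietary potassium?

Testing an inhibitor in just one sex makes me ask whether that sex has the response in the preparation being used. Without it, the comparison is empty. Isolated adrenal fragments have this problem: a 90-minute step from 3 to 5 mM K+ about doubles Cyp11b2 mRNA in female tissue but does nothing detectable in male tissue, so that assay needs females.

The reason is unknown, but the failure concerns tissue taken out of the body. Your glands stay in the mice, and intact males do raise aldosterone on a high-potassium diet.

So yes, keep your design and test the interaction between diet and treatment. If it supports the smaller rise, report that the compound blunts the aldosterone response in male mice.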